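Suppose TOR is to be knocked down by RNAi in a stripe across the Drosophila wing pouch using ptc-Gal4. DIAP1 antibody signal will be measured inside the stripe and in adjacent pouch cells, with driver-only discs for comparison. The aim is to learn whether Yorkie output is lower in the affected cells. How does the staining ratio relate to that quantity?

Assume steady state and staining proportional to protein. Then background-subtracted signal is S = kT, where T is diap1 transcription, which Yorkie drives, and k collects the later steps, including translation and turnover. The stripe-to-neighbor ratio therefore equals the transcription ratio multiplied by the ratio of k values. Abnormally high TOR lowers DIAP1 without detectably moving transcriptional reporters, likely by reducing k. This experiment only lowers TOR, however, and in the pouch DIAP1 then falls together with those reporters. Divide your ratio by the driver-only ratio, and read a value clearly below one as reduced Yorkie output.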